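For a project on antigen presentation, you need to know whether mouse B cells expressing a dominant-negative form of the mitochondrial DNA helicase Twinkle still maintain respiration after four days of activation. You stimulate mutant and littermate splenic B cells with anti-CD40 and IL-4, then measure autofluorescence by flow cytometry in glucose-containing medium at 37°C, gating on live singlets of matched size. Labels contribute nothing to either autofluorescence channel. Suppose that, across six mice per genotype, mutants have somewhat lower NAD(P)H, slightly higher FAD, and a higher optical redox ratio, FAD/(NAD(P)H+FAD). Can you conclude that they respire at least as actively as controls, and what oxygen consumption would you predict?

We can see why the result suggests active respiration. The respiratory chain oxidizes fluorescent NADH and favours fluorescent, oxidized flavins, so faster electron transport can raise this ratio, whereas an acute block usually lowers it. Matched size, live gating and the absence of label spillover dispose of the obvious optical artefacts, and six mice per genotype make one odd animal an unlikely explanation. Let's accept the shift as real.

But we have measured pools, and oxygen consumption is a flux. NADH can fall because it is oxidized faster or because less is made. A cell with little substrate entering the TCA cycle can have oxidized flavins and low mitochondrial NADH while consuming little oxygen. With glucose available, it can make ATP by glycolysis and regenerate cytosolic NAD+ through lactate production. Our signal also includes NADPH and depends on pool size and protein binding, all of which can change over four days.

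Now we ask what the mutation should do. Dominant-negative Twinkle stalls mitochondrial DNA replication, while anti-CD40 and IL-4 drive several rounds of division. Existing genomes and respiratory complexes should therefore be diluted, and replacing complexes I, III and IV requires mitochondrially encoded subunits. Spare capacity could preserve basal respiration if depletion were mild, but we have no evidence that it is, and rapid proliferation works against it. The missing NADH build-up argues against a simple acute block, yet remains compatible with cells that have adapted to chronic respiratory loss, although labs report mixed results on whether such cells look more oxidized.

We therefore cannot conclude that the mutants respire at least as actively, and doing so risks getting the direction wrong. We would predict lower basal oxygen consumption and a larger deficit in maximal consumption, although that rests on the expected DNA depletion and the fluorescence cannot give us its size. Before interpreting antigen presentation, we should measure basal and uncoupled oxygen consumption per live cell on day four, subtracting what remains after rotenone and antimycin A.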